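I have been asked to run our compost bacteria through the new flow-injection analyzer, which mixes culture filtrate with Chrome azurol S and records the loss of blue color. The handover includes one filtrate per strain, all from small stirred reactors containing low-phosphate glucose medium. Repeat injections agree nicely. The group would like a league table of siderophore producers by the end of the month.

Precise injections cannot reveal what these bacteria would make on different food. Glucose can hide a strong producer, and so can succinate. I need parallel reactors on each, ideally with a third substrate, before I rank strains by their best titers or drop any.

Low phosphate may also be suppressing output. I will try about 70 mM and keep it if yields rise, diluting filtrates and blank fivefold with water to limit interference. My desferrioxamine standards will go in equally diluted medium, and I will correct the results for dilution.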